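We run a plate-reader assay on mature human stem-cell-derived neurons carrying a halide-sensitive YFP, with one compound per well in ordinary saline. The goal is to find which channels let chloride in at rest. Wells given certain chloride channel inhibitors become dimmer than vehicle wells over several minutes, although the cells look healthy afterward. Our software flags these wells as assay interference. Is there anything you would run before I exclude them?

Those wells may really be gaining chloride, since an inhibitor that depolarizes neurons can increase entry through the channels it spares. Run each flagged compound and vehicle in both normal saline and gluconate saline containing about 8 mM chloride. Dimming that needs high external chloride favors influx. Dimming in both points toward pH or compound optics. Include pH-dye wells, because gluconate substitution can itself alter pH. Then apply each compound to sister cultures in current clamp and look for depolarization. This mechanism is not firmly established, so confirm it by imaging cells at fixed voltage.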